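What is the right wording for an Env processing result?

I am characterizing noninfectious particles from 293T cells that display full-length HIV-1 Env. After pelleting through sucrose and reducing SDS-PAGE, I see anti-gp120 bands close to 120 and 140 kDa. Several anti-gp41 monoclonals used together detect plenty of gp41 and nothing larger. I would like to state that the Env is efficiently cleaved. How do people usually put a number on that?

What stands out is that nothing shows your antibodies can detect gp160. Abundant gp41 staining is no assurance, since even a large pool can miss precursor, and precursor can run at 140 kDa. Consider your upper band probable gp160 and hold off on "efficiently cleaved." This behavior is not established across strains, so check yours.

The key test is a parallel blot with 2F5 (2 µg/ml), which binds the membrane-proximal external region, provided your strain has its epitope. Run Env-free particles and a similar amount of known gp160. Specific signal in the upper band alone, however faint, favors precursor. If the gp160 control is blank, a negative means nothing.

Next, treat denatured, reduced sample with PNGase F to completion. Anti-gp120 products around 60 and 90 kDa indicate gp120 plus precursor. Endo H may not separate them. On lectin blots (2 µg/ml), expect GNA to prefer the upper band and AAL often the lower.

Then report lower/(lower + upper) as approximate cleavage, using background-corrected, unsaturated anti-gp120 intensities. Some pelleted precursor may be on vesicles.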